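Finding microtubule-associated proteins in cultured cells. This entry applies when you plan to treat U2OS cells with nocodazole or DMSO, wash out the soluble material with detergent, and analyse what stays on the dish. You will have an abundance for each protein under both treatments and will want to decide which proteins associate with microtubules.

1. Confirm that residual tubulin falls, which shows that the treatment worked.
2. Never use dynein as a loading or positive control. Nocodazole raises it in these residues, along with dynactin, BICD2 and LIS1, probably through relocation to the nuclear envelope.
3. Rank by loss, but keep proteins that rise and suspected binders that stay level, since loss alone misses the dynein group.
4. Image candidates with and without drug, before and after extraction, to see what retains them.
5. Accept those that fall and lie on microtubules. Reject no suspected binder without imaging it.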